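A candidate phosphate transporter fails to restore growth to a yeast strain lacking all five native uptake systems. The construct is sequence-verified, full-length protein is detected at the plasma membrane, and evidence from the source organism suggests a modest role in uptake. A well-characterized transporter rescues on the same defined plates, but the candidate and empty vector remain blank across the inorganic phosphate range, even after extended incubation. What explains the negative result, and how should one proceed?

Most likely, the candidate transports too little to meet the cell's entire phosphorus demand, so the result does not exclude a role in uptake. Alternatively, it needs a missing partner or modification, prefers an organic phosphate, or affects uptake indirectly.

- First repeat the phosphate series, including zero, with and without 1 mM glycerol-3-phosphate. This supports basal growth, so a small contribution may show, though not for every candidate. Compare with vector on the same plate at about three days. A phosphate-dependent advantage suggests weak transport, while an equal advantage on the supplement alone does not.
- Vary the driving force, testing pH 4.5 to 7.5 with and without 50 mM NaCl, using a strongly expressed, untagged construct.
- Measure radiolabeled phosphate uptake over 1 to 20 minutes in starved cells, alongside both controls. Saturable uptake above vector would demonstrate activity too weak for rescue.
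- If uptake is absent, try organic substrates, allowing for the yeast's own uptake and secreted phosphatases, or coexpress a suspected partner.

If these fail, move to Xenopus oocytes or uptake measurements in a knockout of the source organism.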